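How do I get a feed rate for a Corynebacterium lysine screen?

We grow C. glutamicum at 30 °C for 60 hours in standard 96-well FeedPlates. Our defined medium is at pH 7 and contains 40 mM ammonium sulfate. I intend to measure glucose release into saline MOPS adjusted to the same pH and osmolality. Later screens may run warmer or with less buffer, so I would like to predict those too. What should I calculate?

A rate taken from saline MOPS would be about twice the measurable feed in your medium. Ammonium roughly halves delivery from the standard silicone, even with pH and osmolality matched. The effect levels off above about 20 mM, and you have 80 mM. Ammonia may react with concentrated glucose inside the matrix, although the products and their usability by cells are unestablished. The first step below therefore matters most.

1. Incubate your complete medium, ammonium included, without cells at 30 °C. Assay three separate wells per time point across 60 hours, weighing to correct for evaporation.

2. Fit m = v × t + m0, where m is glucose mass, v is rate and t is time. Keep m0, which captures the initial burst. Omit points above about 13 mg per well, where release saturates. Call this slope v_ref.

3. Change one factor at a time to obtain each rate v_i. Expect roughly a quarter more between 25 and 37 °C, and about half as much again if osmotic concentration drops from 580 to 220 mOsmol/L. The rate barely moves between pH 6.5 and 8, but more than doubles at pH 4.5–5.

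4. Predict your later screens with m = v_ref × Π(v_i / v_ref) × t + m0, where Π means multiplying the ratios for all changed factors.

5. Test combinations you withheld from fitting, aiming for errors within the 10% well-to-well tolerance. Measure any acidic, ammonium-free medium directly, since pH and ammonium may interact.

6. With cells present, confirm glucose limitation by near-zero residual glucose and a low oxygen transfer plateau after the batch phase.

Refit whenever you change plate or medium, and don't carry the model directly into complex media. One high-release silicone is almost indifferent to ammonium, pH and osmolality and has a larger burst, so the standard plate's adjustments and intercept would be wrong for it.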